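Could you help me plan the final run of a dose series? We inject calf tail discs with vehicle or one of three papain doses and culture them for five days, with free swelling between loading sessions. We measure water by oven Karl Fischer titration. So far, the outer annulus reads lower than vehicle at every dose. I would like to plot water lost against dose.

Randomize discs from every tail to an additional day 0 group, and titrate their outer annulus at dissection. Vehicle annulus can swell during culture, so even perfect titration could make water gained by controls look like water lost to papain.

Plot each group minus day 0, accounting for animal. Only doses falling below fresh tissue support dehydration. If vehicle rises while a dose's confidence interval stays within a preset margin of fresh, report absent swelling. Findings vary across laboratories, so check vehicle against fresh in your system first.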